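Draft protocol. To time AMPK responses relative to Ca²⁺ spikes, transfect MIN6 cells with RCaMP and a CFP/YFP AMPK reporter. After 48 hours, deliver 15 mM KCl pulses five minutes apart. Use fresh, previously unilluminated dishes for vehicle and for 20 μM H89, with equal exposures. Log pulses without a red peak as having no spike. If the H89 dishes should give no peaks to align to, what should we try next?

Comments. Bleaching is the tempting explanation, but fresh dishes and equal exposures give it no reason to single out one group. The weak point is that a probe suited to the full response is also expected to certify its absence after inhibition. A binding probe changes very little when its target stays far below the concentration that half-fills it, so real events can vanish from the record.

If H89 leaves only modest Ca²⁺ rises, this draft will log them as missing, and any AMPK response will appear to have occurred without a spike. In MIN6 cells pulsed this way, RCaMP can in fact remain flat under H89 despite continuing spikes. Its affinity is probably the explanation, so the next thing to try is a tighter-binding indicator, best prepared from the outset.

1. Transfect sister dishes with YC-Nano50 and RCaMP. Omit the AMPK reporter, whose CFP and YFP would overlap with YC-Nano50.
2. Give both sets identical pulses with and without H89, and include buffer-only exchanges. Add the drug before the first pulse and restore it at each washout.
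3. Normalize the background-subtracted yellow/cyan ratio and the red intensity to baseline. Check that both follow every vehicle pulse.
4. Score spikes from YC-Nano50, accepting reversible, pulse-locked rises that exceed the buffer-only changes.
5. If neither indicator responds, exclude resting saturation of YC-Nano50 before logging no detectable spikes. If it alone responds, record that spikes persist in parallel cells and that RCaMP misses them.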